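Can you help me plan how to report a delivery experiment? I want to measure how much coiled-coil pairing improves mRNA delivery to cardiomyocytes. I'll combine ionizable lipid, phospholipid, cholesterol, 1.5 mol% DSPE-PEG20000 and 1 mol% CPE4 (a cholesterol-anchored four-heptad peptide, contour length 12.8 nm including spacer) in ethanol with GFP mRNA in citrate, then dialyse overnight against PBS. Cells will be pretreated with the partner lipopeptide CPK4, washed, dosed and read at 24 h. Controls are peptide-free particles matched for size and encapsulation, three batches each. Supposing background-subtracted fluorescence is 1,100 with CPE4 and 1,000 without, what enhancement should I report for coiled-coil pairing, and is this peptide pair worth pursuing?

The arithmetic gives 1,100/1,000, or 1.10-fold, but attributing that to pairing requires CPE4 to reach CPK4 on the cell. Standard lipid nanoparticles use PEG2000, often on a short lipid anchor that sheds in serum. That coat is roughly 3 to 5 nm thick, so a peptide on a spacer can project beyond it. The method relies on this exposure.

PEG20000 has about 450 repeat units, giving a coil dimension of roughly 14 nm. At 1.5 mol%, surface chains would be anchored roughly 6 nm apart or closer, so they overlap and stretch into a brush around 20 to 30 nm thick. CPE4 reaches only 12.8 nm at full extension, and less when its spacer is coiled. The long DSPE anchor also keeps the PEG largely attached through dialysis and dosing. Although a small free peptide might penetrate this layer, CPK4 is anchored to a cell membrane, so pairing would require substantial compression of the brush. Most CPE4 is therefore likely to be inaccessible.

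Matching size and encapsulation does not reveal this problem, because both formulations can still give background delivery through nonspecific uptake. A 10% difference could readily come from batch variation or a small effect of the lipopeptide on the particle.

The result should be reported as 1.10-fold fluorescence, with its uncertainty across batches, for CPE4 in a PEG20000 formulation where pairing was probably sterically blocked. It neither measures the benefit of pairing nor justifies dropping the pair. The pair is worth retesting with PEG2000, after checking that 20000 is not simply a transcription error. Particles with and without CPE4 should be compared on cells with and without CPK4, ideally alongside a cell-binding measurement. The gain that requires both peptides is the enhancement to report.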